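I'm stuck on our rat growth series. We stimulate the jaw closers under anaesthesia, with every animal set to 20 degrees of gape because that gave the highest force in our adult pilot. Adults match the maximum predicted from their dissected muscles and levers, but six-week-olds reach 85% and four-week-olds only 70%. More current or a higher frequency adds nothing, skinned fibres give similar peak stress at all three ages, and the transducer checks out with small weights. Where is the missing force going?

My best bet is that 20 degrees is the wrong gape for the young rats. Fibre lengths and attachment positions change as the skull grows, so the same angle need not give the same sarcomere length. Your prediction assumes optimal length, which you have only established for adults. Skinned fibres would hide the problem because their length is reset on the rig.

Test a few four-week-olds from about 5 to 35 degrees in 5 degree steps, since the optimum could lie on either side. Keep the bite point fixed, shuffle the order, rest two minutes between brief tetani, and repeat 20 degrees periodically to track fatigue. Subtract passive force at each angle, or wide gapes will look falsely good. If the peak approaches the prediction, do the same at six weeks and compare each age at its own optimum.

If the peak still falls short, look next for give in the preparation. Immature sutures, a mobile symphysis or a head holder sized for adults can let the fibres shorten too far or shift the load off the transducer's axis. Film a contraction from the side and front, and fit a smaller, stiffer holder if the head moves. Try repositioning the electrodes too, because current spreads more easily to the jaw openers in a small head, and turning it up won't cure that. A rise in force after cutting the digastrics in a terminal preparation would point to this.

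The remaining candidate is an inflated prediction. Young muscle can contain more extracellular space, so its mass overstates the contractile area even when individual fibres give adult stress. Measure the fibre area fraction in frozen sections and correct for it.

Before discarding any carcasses, fix a few heads of each age at 20 degrees and measure masseter and temporalis sarcomere lengths. That checks the gape explanation independently and lets you normalise the fibre lengths in your prediction.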